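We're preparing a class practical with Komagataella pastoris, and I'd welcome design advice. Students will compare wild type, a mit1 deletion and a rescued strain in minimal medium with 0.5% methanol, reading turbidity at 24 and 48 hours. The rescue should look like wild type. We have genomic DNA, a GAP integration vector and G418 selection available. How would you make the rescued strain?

People often fret about methanol poisoning the cultures, but 0.5% is a routine growth concentration.

More important is that you are restoring a gene whose expression normally jumps in the test medium. Returning the coding sequence without that jump can yield the right protein in the wrong quantity, and so only a partial rescue.

Your GAP vector invites this outcome. If Mit1 runs low on methanol, the enzymes it controls will too, and students seeing a thin culture may infer that the deletion strain has a second mutation.

In the close relative K. phaffii, one GAP-driven MIT1 copy is not enough for normal target expression or methanol growth. It takes two to restore growth, and even then the response to methanol concentration is altered. I'd suspect something similar in your yeast, although the numbers may differ.

Amplify MIT1 with its native promoter from your genomic DNA, and integrate one copy. If you also want a GAP version, pilot one to three verified copies beside that strain, comparing MIT1, AOX1 and DAS transcripts over the first four hours. Run growth curves for several days with Nash assays for formaldehyde, and give the class the lowest dosage that grows and clears formaldehyde like the native rescue.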